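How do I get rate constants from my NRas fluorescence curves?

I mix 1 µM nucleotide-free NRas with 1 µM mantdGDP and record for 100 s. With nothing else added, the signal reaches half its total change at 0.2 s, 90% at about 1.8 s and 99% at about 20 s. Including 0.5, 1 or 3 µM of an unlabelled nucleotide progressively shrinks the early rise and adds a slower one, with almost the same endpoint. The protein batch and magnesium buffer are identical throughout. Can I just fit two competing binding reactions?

Yes, you can, and your timings without competitor show why.

That model becomes misleading when some nucleotide-free Ras starts in a non-binding state and converts slowly. The protein then supplies a slow phase that the fit mistakes for competitor release. Such a state has been inferred for KRas, and the test is whether probe-only binding lags behind a one-step reaction.

For tight, one-step binding at equal concentrations, the bound fraction is t/(t + t½). Your half-time of 0.2 s predicts 90% at 1.8 s and 99% at 19.8 s, just as you describe. Your long tail is simply what happens when both reactants run out together. There is no extra slow phase to explain, so proceed with the ordinary analysis.

1. In a program that integrates rate equations, define R + M ⇌ RM and R + C ⇌ RC. Here R is NRas, M is mantdGDP and C is your nucleotide.
2. Enter the concentrations after mixing, with all the protein initially available as R.
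3. Start the probe's on-rate at 1/(1 µM × 0.2 s), or 5 µM⁻¹ s⁻¹. The same guess will do for the competitor's on-rate, and the reciprocal of the slow phase's duration is a rough starting point for its off-rate.
4. Hold the probe's off-rate at about 10⁻⁴ s⁻¹, since a 100 s recording says almost nothing about it.
5. Define fluorescence as offset + scale × [RM], and fit the four curves simultaneously with common rate constants.
6. Inspect the residuals for each curve, including the one without competitor. Then divide the competitor's off-rate by its on-rate to obtain Kd.

The shrinking early rise reflects the competitor winning more of the initial race for NRas. The added slow rise reflects its departure and replacement, and the nearly unchanged endpoint is what you expect from a ligand much weaker than the probe.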